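Inducible gene deletion is meant to reveal what cells do without a protein. When mouse sperm precursors need that protein, however, they soon die and probably aren't replaced. A late sample mainly contains cells that kept the gene, and understates the defect.

Blocking protein synthesis is meant to reveal which genes need new protein to switch on. Some are inhibited initially but draw level later, probably through stress responses and lost repression. Both methods mislead once subsequent events have covered the initial effect.

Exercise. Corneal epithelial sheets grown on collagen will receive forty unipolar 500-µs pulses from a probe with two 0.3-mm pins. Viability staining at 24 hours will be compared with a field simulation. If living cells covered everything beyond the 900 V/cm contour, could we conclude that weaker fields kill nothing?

Solution. The only observation comes after a day of possible repair, which can conceal earlier loss. Killed cells may vanish, like the precursors, while coverage catches up, like the transcripts. Ground occupied at 24 hours could therefore have been cleared earlier, making 900 V/cm an overestimate.

For corneal sheets this remains a suspicion, and even monolayer findings conflict. Stain at 2–4 hours, test further sheets through 24 hours, and use the widest lesion after membranes reseal.

The contour itself is also doubtful, since long pulses can sheathe a narrow cathode in gas, with unpredictable effects on the field. Try a 1.2-mm cathode and 0.5-mm anode, verify that bubbles are absent, recalculate the field, and locate the border at the anode.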